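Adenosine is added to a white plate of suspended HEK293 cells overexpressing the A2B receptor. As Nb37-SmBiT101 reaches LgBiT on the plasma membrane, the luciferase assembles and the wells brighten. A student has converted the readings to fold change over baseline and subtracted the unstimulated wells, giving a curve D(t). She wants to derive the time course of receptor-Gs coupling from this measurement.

A2B switches on Gs and Gq/11, and each promotes Nb37 recruitment. To a first approximation, then, D(t) = s(t) + q(t), where s and q are their respective signals. Both depend on adenosine, so removing the unstimulated background leaves q intact, and D overestimates Gs coupling.

Recovering s requires setting q to zero experimentally. She should inhibit Gq/11 with 1 µM YM-254890 for 30 minutes at 37°C and retain it throughout recording, in stimulated and unstimulated wells alike. Barring crosstalk, the same arithmetic now yields D(t) = s(t), the curve she wants.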